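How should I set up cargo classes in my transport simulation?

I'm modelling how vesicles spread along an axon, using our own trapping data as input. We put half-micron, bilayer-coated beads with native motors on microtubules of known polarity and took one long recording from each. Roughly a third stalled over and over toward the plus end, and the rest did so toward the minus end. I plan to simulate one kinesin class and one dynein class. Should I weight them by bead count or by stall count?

Hold off on either weighting, because those classes may not exist. A bead carrying both motors can pull one way throughout a recording. Only a small patch faces the track, and the bead probably cannot turn freely there. Your split could therefore describe how the beads landed, and the model would inherit two fictitious populations.

Go back to the trap. Record a bead, lift it away from the filament and glass, and cut the laser briefly so it tumbles in view. Catch it and record again on that filament. Each placement is one observation, however many stalls it yields.

Separate classes predict no direction changes. If all beads carry both motors, the expected fraction switching is 2p(1−p), where p is the plus-ward probability. Your p of 1/3 predicts about 44%. To classify individuals, continue until both directions appear or the miss probability, pⁿ + (1−p)ⁿ, drops under 5%, which takes eight active placements here. Both formulas assume similar beads and independent placements.

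Build your classes from those assignments, and let the model distinguish motors carried from motors within reach.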